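Glance at a hormone sensor in a plant shoot tip, and you might declare strong signalling at the centre, where its degradable fluorescent protein is low relative to a stable partner. But a nondegradable version dips there too, for no known reason. You need that version as a baseline.

Now take a mouse ear irradiated on one face. The shaded face seems a perfect control, yet it loses deep pigment, also unexplained, and so magnifies the other's gain. You need sham-treated animals. The common lesson is that a built-in reference needs an outside check.

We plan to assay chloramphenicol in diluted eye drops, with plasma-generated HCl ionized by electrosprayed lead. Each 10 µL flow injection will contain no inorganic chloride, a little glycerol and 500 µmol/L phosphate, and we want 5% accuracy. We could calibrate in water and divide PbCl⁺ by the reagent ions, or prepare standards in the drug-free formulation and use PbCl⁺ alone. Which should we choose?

The reagent ions are our built-in reference, and phosphate lowers them just as irradiation lowers the shaded face. PbCl⁺ falls far less, so the first route reads about 30% high and could pass weak drops. Standards in the formulation supply the outside check, as the nondegradable sensor does.

Choose those standards. In phosphate, lead's reagent depletion is about threefold its chlorine loss, probably because PbH₂PO₄⁺ remains able to ionize HCl. You can shortlist such selective metals from aqueous formation constants, looking for a chloride log K above 1 and above nitrate's. Then calibrate at the samples' own 500 µmol/L phosphate, expecting about 90% of the clean response, and verify recovery from spiked drops.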